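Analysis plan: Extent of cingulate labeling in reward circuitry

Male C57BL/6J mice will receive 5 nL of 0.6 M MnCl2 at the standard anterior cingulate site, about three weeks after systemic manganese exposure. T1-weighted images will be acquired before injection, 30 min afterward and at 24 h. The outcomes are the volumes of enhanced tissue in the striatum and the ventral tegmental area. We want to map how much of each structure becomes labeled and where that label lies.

Timing rationale. One delayed scan at 24 h understates earlier signal in regions that enhance and then fade. After this injection, the thalamic reticular nucleus and locus coeruleus behave that way, for reasons that remain unsettled. A study that included them, or a target of unknown timing, would need a 6 h scan too. Our outcomes are enhanced volumes in the striatum and ventral tegmental area, and both are larger at 24 h than at 6 h in this preparation. The conventional schedule therefore suits the question.

Procedure.

1. Acquire the pre-injection image, using acquisition settings that will stay fixed across sessions.
2. Inject, record the time, and scan at 30 min. Use this image to confirm placement, applying exclusion criteria written in advance.
3. Acquire the delayed image at 24 h, keeping the interval consistent among animals.
4. Align each mouse's images, register them to a common atlas, and normalize their intensities by the same procedure.
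5. Outline the striatum and ventral tegmental area on each side from the atlas, without reference to the enhancement maps.
6. Compare 24 h with 30 min voxel by voxel, paired within animals. Use one prespecified threshold, corrected for multiple comparisons.
7. Within each outline, calculate enhanced volume as the number of voxels passing the threshold multiplied by the volume of one voxel. Also express it as a fraction of the structure.
8. Report each side separately, with maps showing where the enhanced voxels lie.

Interpretation. The results will be described as enhanced volume at 24 h. They will not be presented as peak values or used as a substitute for signal intensity, which can change differently from volume.

Both outcomes are better displayed on the day after injection, so we will proceed with 24 h as the only delayed scan.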